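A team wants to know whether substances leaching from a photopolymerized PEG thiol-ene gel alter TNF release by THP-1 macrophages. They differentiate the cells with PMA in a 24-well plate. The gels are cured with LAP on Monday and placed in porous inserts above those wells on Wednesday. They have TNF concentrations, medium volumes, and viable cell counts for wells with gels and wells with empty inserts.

Accumulated TNF is approximately viable cell number, N, times output per cell, q. With concentration C and volume V, it follows that q = CV/N.

When macrophages are detached and a gel is photocured around them, N can collapse. That risk, which varies between labs and needs checking locally, favors embedding monocytes and differentiating them afterward.

Here the cells stay attached, and the short-lived curing radicals are gone long before the inserts arrive. Differentiating on plastic is therefore appropriate. Check the viable counts as usual, calculate q, and compare gel wells with empty-insert wells.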